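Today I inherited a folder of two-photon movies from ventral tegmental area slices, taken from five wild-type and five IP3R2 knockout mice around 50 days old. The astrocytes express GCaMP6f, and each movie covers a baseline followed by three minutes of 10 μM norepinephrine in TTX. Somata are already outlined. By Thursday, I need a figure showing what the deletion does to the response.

A rushed bar chart of percent responders could make the deletion look harmless, because around nine in ten knockout somata might still cross threshold.

I'll open the wild types first. Near-universal activation is possible, but labs get conflicting answers and nobody knows why. Without responses there, I can't interpret the knockouts.

Next I'll normalize each trace as (F − F0)/F0, using pre-drug fluorescence, and plot first-minute maxima and areas beside example traces. I'm looking for big oscillations becoming a plateau about one third as tall. That expectation has narrow support, so my traces must decide.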